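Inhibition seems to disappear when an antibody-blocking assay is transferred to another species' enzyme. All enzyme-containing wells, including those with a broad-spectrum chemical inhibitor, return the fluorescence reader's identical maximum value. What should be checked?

Check for detector saturation first. An identical maximum in every enzyme-containing well means the readings are clipped, so this plate cannot show whether either inhibitor worked. Reread it at a lower, fixed gain, with the uninhibited wells at about 70% of full scale. If differences appear, the ceiling was hiding them, although an old plate may have run to completion.

If the wells come on scale but remain equal, the likeliest cause is too much enzyme activity. The new preparation may be more active, allowing even inhibited reactions to exhaust the substrate. Run threefold enzyme dilutions across at least a hundredfold range, with and without chemical inhibitor, reading every minute from substrate addition. Choose a concentration giving linear rates with less than about 10% substrate conversion, and set the gain using a free fluorophore standard.

Include enzyme without substrate and substrate without enzyme. A bright enzyme-only well points to fluorescence from the preparation or its buffer, calling for dilution or buffer exchange.

Then repeat the antibody titration with a 30 minute preincubation, an isotype control and the original species' enzyme at matched activity, comparing initial slopes. Preincubate at assay temperature if the enzyme is stable there, since an ortholog may bind slowly on ice. If the chemical inhibitor works but the antibody does not, test binding to the new enzyme, since the epitope may differ. If neither works, check that the inhibitor covers this ortholog and whether a contaminating enzyme is turning over the substrate.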